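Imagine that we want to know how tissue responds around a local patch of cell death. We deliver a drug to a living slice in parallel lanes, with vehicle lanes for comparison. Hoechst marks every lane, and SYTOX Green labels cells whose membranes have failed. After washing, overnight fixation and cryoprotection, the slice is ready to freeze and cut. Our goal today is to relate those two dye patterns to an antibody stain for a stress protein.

Most of you would begin the staining by putting the slides in buffer, and that is the moment when you could lose the experiment. Both dyes can remain where you put them all the way through the cryostat, then spread to all nuclei on wetting. The lanes widen or disappear, and cells that were alive now look as though they had died. Skipping DAPI will not save you, nor will taking a picture in buffer first.

So write this down: image dry, then stain, then align.

Start, if possible, with a photograph of the whole slice, and cut serial sections perpendicular to the lanes. When the slides leave the freezer, keep them shut in with desiccant until warm, because condensation is water too. Air-dry them in the dark. Now record both dyes and the outline of each entire section, with nothing on top of it. Make sure you can see the lanes and the delivery surface.

Only then do you immunostain, counterstaining if you wish. Use the same section where you can. If someone has already wetted it, an adjacent dry one supplies the map. Match the images by tears, holes and edges. Matching by the stress signal would build in the answer you hoped for.

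Carry the lane centers over from the dry image, draw equally wide and deep strips, and divide stained area by tissue area. Compare drug lanes against vehicle lanes, since the tissue between them may have received drug. You establish safe spacing by seeing how far the highest dose acts from one isolated lane. Check, too, that the bands fit the device and your photograph, and that misalignment is far less than a strip's width.

We suspect that residual dye moves into cells that are now all permeable, but the evidence is qualitative, from tumor slices, and the speed is unknown. Image a spare section, wet it, and look again.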